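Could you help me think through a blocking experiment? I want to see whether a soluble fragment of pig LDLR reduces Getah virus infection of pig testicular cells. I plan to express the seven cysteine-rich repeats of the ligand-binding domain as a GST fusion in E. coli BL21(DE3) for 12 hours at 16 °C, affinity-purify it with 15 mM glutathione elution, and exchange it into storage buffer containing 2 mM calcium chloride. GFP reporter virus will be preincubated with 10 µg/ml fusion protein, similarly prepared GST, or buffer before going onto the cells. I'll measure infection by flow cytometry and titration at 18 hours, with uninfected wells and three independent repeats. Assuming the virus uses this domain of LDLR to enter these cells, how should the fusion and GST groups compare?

If I follow the fusion protein through its preparation, its hardest time comes first. Each repeat needs three disulfides and a bound calcium ion, yet it is made in a reducing cytoplasm with little free calcium. Slow expression at 16 °C helps it stay soluble, but it probably leaves the cell incompletely folded. After lysis it meets air, then reduced glutathione during elution. Finally, the glutathione falls away while 2 mM calcium arrives, conditions that allow disulfides to form and reshuffle, with calcium favouring the native arrangement. I would expect a mixture of correctly folded and scrambled repeats.

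How much misfolding would erase the block? At roughly 60 kDa, 10 µg/ml is about 170 nM, a large excess over virions in a typical inoculum. The repeats fold largely independently, so a molecule need not have all seven right, and GST dimerisation helps it grip a repetitive virion surface. If a tenth were active, I would still have roughly 17 nM of multivalent decoy. Misfolding could well cost potency, but abolishing inhibition would require very few usable repeats or very weak binding. Missing glycans worry me less, because these repeats generally recognise ligands through calcium-organised acidic residues and an aromatic side chain.

Next, the decoy meets virus and goes onto the cells. Ordinary medium supplies enough calcium to keep it folded, although washing or dilution lets bound decoy dissociate. Escaping virus could then spread and narrow the difference by 18 hours, so I would keep the protein present during adsorption and use a subsaturating inoculum.

I expect the fusion group to show fewer GFP-positive cells and lower titres than the GST group, which should resemble buffer. Inhibition will probably be partial. If none appears, I would check folding and try a higher dose or a mammalian-secreted fragment before doubting LDLR's role.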